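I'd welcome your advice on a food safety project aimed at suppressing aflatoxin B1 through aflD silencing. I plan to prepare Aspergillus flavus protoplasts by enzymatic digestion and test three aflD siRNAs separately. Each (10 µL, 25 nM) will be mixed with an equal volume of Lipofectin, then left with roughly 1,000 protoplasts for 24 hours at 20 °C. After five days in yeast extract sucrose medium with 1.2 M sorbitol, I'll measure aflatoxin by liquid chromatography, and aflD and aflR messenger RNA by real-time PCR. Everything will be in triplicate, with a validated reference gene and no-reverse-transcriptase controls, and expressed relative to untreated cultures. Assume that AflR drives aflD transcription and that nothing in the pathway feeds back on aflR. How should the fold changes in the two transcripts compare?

Under the stated assumptions, AflR acts upstream of aflD. Destroying aflD messenger RNA should reduce the enzyme it encodes, and hence aflatoxin, with no route back to aflR. The question is whether something else could move the transcripts while the reference gene and no-reverse-transcriptase controls looked fine.

One candidate is the transfection, since untreated cultures receive neither lipid nor RNA. A sequence-independent RNA response is unlikely to be large, because fungi lack the vertebrate interferon system and the dose is only 0.25 pmol. Lipofectin deserves more thought, as concentrated cationic lipid can kill protoplasts, and aflatoxin gene expression depends on growth stage. However, the reference gene corrects for the amount of material, and the survivors have five days to regrow in fresh medium. Even losing half the inoculum would cost only one doubling, roughly a few hours. Mimicking strong silencing would require a much longer delay or persistent stress, which is less likely and would probably show as reduced mycelial mass. Such a general suppression should also lower aflR, so the planned measurements would give some warning.

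The other candidate is fading of the silencing as the mycelium grows and dilutes the siRNA. Fungal RNA interference can persist through growth, but its strength at day five cannot be assumed. Fading would bring aflD back towards the untreated level without lowering aflR, so it affects the size of the gap and not its direction. An earlier sample would help to interpret a weak result.

The expected result is an aflD fold change below one for each effective siRNA, with aflR staying near one and aflatoxin falling. The three siRNAs may differ in potency. A comparable fall in both transcripts would not be explained by specific aflD silencing under these assumptions, and a scrambled siRNA with Lipofectin, together with mycelial dry weights, would be the direct check on nonspecific effects.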